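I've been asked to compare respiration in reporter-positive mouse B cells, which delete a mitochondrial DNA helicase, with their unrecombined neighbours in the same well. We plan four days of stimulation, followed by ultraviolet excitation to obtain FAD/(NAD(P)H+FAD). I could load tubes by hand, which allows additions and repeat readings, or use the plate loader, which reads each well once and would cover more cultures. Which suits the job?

A single reading would do if the ratio always meant the same thing. But I would be borrowing a rule about the first minutes of an insult and applying it on the fourth day. By then, pool sizes and fuel use have probably shifted, and the signal need not even move the same way.

In these cells it can go backwards. Whereas acute inhibition lowers the ratio, activated B cells that cannot replicate mitochondrial DNA properly may hold NAD(P)H near resting levels, with similar or higher FAD. Their ratio then exceeds that of their neighbours, and the plate data would tempt me to report that deletion boosts respiration. The explanation is unproven and laboratories disagree about the effect, so my design has to reveal whether it happens here.

That means tubes. I'll first confirm that the reporter affects neither channel, and include resting cells to see how much NAD(P)H each population gains on activation. Aliquots will spend 45–60 minutes in medium with or without glucose, since fuel supply can change the gap. At constant temperature, I'll take a baseline, add oligomycin titrated around 10 µM, and reread until stable. If NAD(P)H rises in the neighbours but hardly changes in reporter-positive cells, I'll provisionally score the latter as impaired, however high their ratio, and confirm with oxygen measurements.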